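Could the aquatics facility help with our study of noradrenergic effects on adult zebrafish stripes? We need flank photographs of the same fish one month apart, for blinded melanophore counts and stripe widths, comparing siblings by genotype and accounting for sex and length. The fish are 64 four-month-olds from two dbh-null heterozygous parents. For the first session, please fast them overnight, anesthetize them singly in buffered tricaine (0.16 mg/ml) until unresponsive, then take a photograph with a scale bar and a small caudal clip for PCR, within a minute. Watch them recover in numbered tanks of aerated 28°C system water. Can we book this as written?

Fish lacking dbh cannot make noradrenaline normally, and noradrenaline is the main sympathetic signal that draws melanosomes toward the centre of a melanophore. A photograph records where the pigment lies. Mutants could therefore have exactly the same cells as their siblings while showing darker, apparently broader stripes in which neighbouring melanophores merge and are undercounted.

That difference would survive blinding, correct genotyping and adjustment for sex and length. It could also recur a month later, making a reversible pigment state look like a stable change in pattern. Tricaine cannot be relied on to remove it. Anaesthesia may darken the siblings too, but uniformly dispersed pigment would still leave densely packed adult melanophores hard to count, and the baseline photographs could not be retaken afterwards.

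The same deficiency raises a more basic question, which is whether the mutants will live to be photographed again. Noradrenaline contributes to arousal and cardiovascular control, so an anaesthetic dose suited to normal fish may not suit them. About sixteen of the 64 should be homozygotes, and all would be exposed before anyone knew their genotype.

No argument from physiology can say how much this matters. The experimental evidence, which is sparse and unexplained, is that 0.16 mg/ml tricaine can kill adult dbh homozygotes, while 0.08 mg/ml lets them recover. Waiting for trouble before lowering the dose would risk the very fish the study needs.

The booking should specify 0.08 mg/ml from the first fish at both sessions, using 4 ml of buffered 4 mg/ml stock in a 200 ml bath. Allow longer for induction and leave any fish that stays responsive unclipped. Compare recovery and overnight survival by genotype to confirm tolerance before the second visit. For the pigment problem, treat merged cells as uncountable and report stripe width as apparent width.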